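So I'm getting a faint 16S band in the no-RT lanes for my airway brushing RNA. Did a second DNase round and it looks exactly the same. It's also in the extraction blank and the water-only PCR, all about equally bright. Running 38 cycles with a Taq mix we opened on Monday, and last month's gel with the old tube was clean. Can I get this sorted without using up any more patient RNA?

Yes, you can sort this out with water alone. The likeliest source is bacterial DNA in the new Taq mix. Your water-only PCR never met the RNA or the extraction reagents, yet its band is just as bright, and the old tube was clean. Polymerase preparations often carry traces of bacterial DNA, the amount varies between lots, and 38 cycles with 16S primers is enough to reveal it. That also explains why more DNase changed nothing, so don't do a third round.

To confirm it, run no-template reactions in triplicate, comparing Monday's mix with a different lot or brand, or the old tube if any remains. Test each mix with both your current water and primers and fresh ones. Include a dilute bacterial DNA positive control, added last, so you know a clean lane isn't a failed PCR. If the band follows Monday's mix, replace it. If it follows the water or primers, discard those. An unopened tube from Monday's lot will tell you whether the whole lot is affected or just your tube.

If everything is positive, suspect amplicon carryover or background in both mixes. Clean the bench and pipettes with 10% bleach followed by water, use filter tips, and set up well away from where you run gels. Should the band persist, buy a polymerase certified low in bacterial DNA, or treat the mix with a heat-labile double-strand-specific DNase kit before adding template. Dropping to 30 to 32 cycles is also reasonable if your real samples still amplify, although that only puts the background below detection.

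Once the water is clean, rerun the extraction blank and any leftover no-RT reactions, which costs no new RNA. The current gel shows no sign of DNA in your samples above background, but that rerun will settle it. Your existing cDNA should be fine too. If you're sequencing these products, remake them with the clean mix and sequence the blanks alongside.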